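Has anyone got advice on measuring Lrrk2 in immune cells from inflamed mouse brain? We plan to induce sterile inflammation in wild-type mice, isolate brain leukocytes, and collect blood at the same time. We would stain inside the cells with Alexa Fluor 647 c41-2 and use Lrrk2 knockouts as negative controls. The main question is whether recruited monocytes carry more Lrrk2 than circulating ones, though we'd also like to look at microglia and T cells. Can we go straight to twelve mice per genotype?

First find out whether your wild types give anything to measure. In spleen they don't: c41-2 detects mouse Lrrk2, but the cells contain too little for this stain to tell them from knockouts. Inflamed brain could turn out either way, so I would proceed as follows.

1. Obtain some WT-Lrrk2 BAC mice (JAX 012466). They overexpress normal mouse Lrrk2 from its own promoter, and their spleen myeloid cells make a good positive control.

2. Optimize the stain on live CD45-positive, CD11b-positive BAC spleen cells, with knockout spleen for background.

3. Induce inflammation in two or three wild types and as many knockouts. Stain their blood and brain cells in one run, titrating the antibody and including the BAC control.

4. Read the control first. If it fails to exceed knockout spleen, repair the stain and repeat. If wild-type monocytes separate from knockout monocytes in both tissues, keep your original design. If only the control is positive, your cells have too little protein for this assay.

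5. In that last case, decide whether you need native levels. If so, try immunoblotting sorted monocytes with N241/34, which detects Lrrk2 in lysates of cultured wild-type macrophages. Otherwise, use BAC mice as the measurement group. Both their blood monocytes and their brain-recruited monocytes stain specifically.

6. Process treated knockouts in every run, and calculate specific signal as the test population's median fluorescence minus the median of the same knockout population. Pair blood with blood and brain with brain.

7. Present BAC results as overexpression, because normal mice may distribute the protein differently.

Expect little or no signal from microglia or brain T cells, even with the transgene. Make the monocyte comparison your primary endpoint, and let the pilot choose the strain before you order the twenty-four animals.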